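Dear colleague,

Familiar laboratory strains have habits of their own, which we easily mistake for our results. Think of making a protein in E. coli to test a kinase on it. The protein may come out already bearing phosphate, probably the bacterium's doing. Read only the final gel, and you will count that as the kinase's work, however often you repeat the assay.

Now to your proposal.

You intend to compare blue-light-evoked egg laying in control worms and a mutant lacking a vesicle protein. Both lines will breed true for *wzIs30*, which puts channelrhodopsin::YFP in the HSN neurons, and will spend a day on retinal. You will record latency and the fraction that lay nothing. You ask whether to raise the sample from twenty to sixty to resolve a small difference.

Before choosing a number, ask what the starting stock contributes to that fraction. Replication shrinks random error but leaves a background's contribution intact. Your nonresponders resemble the phosphorylated band: some may owe nothing to the process under test. Sixty worms could give you a convincing signaling defect that really reflects malformed neurons.

It happens that *wzIs30*, when homozygous, disturbs HSN development in some animals. Nobody knows why, or exactly how often. The biochemist can subtract a starting value, but you cannot simply subtract your control, because the mutant may be more vulnerable.

So put your effort into crosses first. For both lines, mate homozygous males to hermaphrodites that differ only in lacking the transgene. Assay about twenty YFP-positive daughters per group, and inspect HSN cell bodies, processes and synapses in each genotype. If those look normal, use the variation among these heterozygotes to set your final sample size.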